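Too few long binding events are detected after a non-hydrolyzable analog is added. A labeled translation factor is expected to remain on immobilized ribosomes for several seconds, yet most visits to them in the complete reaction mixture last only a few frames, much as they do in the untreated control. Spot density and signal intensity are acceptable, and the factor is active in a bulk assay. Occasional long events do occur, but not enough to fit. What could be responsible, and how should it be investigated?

The likeliest cause is that GTP in the complete mixture outcompetes the analog. Assuming the factor is a GTPase, it may bind GTP considerably more tightly, so most visits still end in hydrolysis and release. An energy regeneration system makes this worse by replenishing GTP.

The quickest test is to wash the immobilized ribosomes and add factor with 1 mM analog, without GTP or regeneration components. Preincubate the factor with analog for about 15 minutes, and match the added nucleotide with magnesium. If long events appear, competition was responsible. Where GTP is needed to prepare the complex, wash it out before this step.

If GTP must stay, try at least three analog:GTP ratios at constant total nucleotide. For EF-G with GDPNP, higher ratios make long events longer as well as more common, probably because the bound factor escapes by exchanging analog for GTP. Other factors may differ, so fit each ratio separately, and allow for longer dwells with dimmer illumination and longer movies.

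If visits remain brief, consider the following, in order:

- The analog may be degraded, or the factor may retain nucleotide from purification. Use a fresh lot and extend the exchange, or try GTPγS, which hydrolyzes slowly.
- The ribosomes may be in the wrong state, allowing only brief sampling. Check tRNA occupancy and the A-site codon, since bulk factor activity does not validate the immobilized complexes.
- Bleaching or blinking may be cutting events short. Reduce laser power severalfold and lengthen the exposure, then see whether dwells increase.

If the analog still fails, a hydrolysis-deficient mutant or a suitable antibiotic, such as fusidic acid for EF-G, provides an independent positive control for long binding.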